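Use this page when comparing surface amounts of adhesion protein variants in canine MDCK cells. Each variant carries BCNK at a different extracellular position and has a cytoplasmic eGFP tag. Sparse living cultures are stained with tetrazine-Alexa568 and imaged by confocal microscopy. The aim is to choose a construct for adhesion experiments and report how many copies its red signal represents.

Measure the labeled fraction for every variant, because solution kinetics can overpredict it severalfold. Roughly 20% is a planning figure for exposed sites, but it comes from another cell type and experience elsewhere is uneven. Verify it in MDCK cells.

1. Stain pre-chilled cells with 1.5 µM dye for five minutes on ice to limit uptake. After the first two minutes, label accumulates slowly. Warming or adding dye gives modest gains, and exceeding 1.6 µM requires a tolerance test.
2. Incubate a dye aliquot for 30 minutes with 500-fold excess BCNK, because unreacted tetrazine dims it.
3. Determine B, count rate divided by particle number, for this aliquot and soluble eGFP by fluorescence correlation spectroscopy. Keep the imaging settings, since brightness depends on them.
4. Record 15-40 cells in photon-counting mode without saturating the detector. Use a common membrane mask so that the channels are comparable.
5. Convert to molecules with N = mean counts / (pixel dwell time × B). Divide eGFP's value by 0.8, since some copies are dark.
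6. Report N(dye)/N(eGFP) as efficiency, and divide dye counts by it. Otherwise, poor reactivity will look like poor expression.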